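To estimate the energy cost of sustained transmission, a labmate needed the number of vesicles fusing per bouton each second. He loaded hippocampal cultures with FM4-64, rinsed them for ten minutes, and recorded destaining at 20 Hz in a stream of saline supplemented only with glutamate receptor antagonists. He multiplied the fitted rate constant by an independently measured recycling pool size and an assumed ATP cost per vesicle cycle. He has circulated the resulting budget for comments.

The saline flowing during the train contained nothing to capture dye. That matters because FM4-64 comes off membranes slowly, and a vesicle can fuse, be retrieved, and consume ATP while keeping much of its label. The fitted constant is roughly the true constant multiplied by the fraction of dye shed per fusion. Should that fraction be one half, his budget will be about twofold too low.

The remedy is to measure again with a β-cyclodextrin such as Advasep-7, at around 1 mM, in the rinse and in the stream throughout baseline and stimulation. Its presence during the train matters most, because that is when vesicular dye is exposed. Simply doubling the old number would be a guess, since the bias depends on the preparation and published experience is mixed.

He should test his own cultures by loading some with FM2-10, which unbinds far faster, and destaining them in the same scavenger solution. Any further acceleration calls for better clearance. Once the dyes agree, he can recalculate the budget from the new rate.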